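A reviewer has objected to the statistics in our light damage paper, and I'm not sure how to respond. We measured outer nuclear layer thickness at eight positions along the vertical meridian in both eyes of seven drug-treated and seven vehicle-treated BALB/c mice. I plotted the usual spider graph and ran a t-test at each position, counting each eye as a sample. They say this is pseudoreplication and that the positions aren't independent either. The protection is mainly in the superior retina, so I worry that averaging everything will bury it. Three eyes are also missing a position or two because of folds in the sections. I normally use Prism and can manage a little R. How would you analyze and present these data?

The reviewer is right, but you can keep the regional detail. I'd use a mixed model with the mouse as the unit, giving seven per group.

- Average the two eyes at each position, using the single eye where one has a fold. Check that positions are aligned from the optic nerve head.
- In Prism, use a Grouped table with positions as rows, treatments as columns and mice as subcolumns. Run repeated measures two-way ANOVA with the Geisser-Greenhouse correction, or the mixed-effects option if gaps remain.
- Report the treatment effect and the treatment by position interaction, which tests whether protection varies by location. Follow with Šídák-adjusted comparisons at each position.
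- Keep the spider graph, with means and 95% confidence intervals across mice. Add a dot plot of each mouse's superior and inferior means, labeled post hoc unless planned.

To retain individual eyes, use lmerTest in R with thickness ~ treatment * position + (1|mouse) + (1|mouse:eye) + (1|mouse:position), coding position as a factor.

Some positions may lose significance, so emphasize effect sizes. The superior retina is typically most vulnerable to light damage in albino mice, which supports your interpretation.

You could reply: "We agree and have reanalyzed the data with the animal as the experimental unit, treating position as a repeated measure and correcting for multiple comparisons."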